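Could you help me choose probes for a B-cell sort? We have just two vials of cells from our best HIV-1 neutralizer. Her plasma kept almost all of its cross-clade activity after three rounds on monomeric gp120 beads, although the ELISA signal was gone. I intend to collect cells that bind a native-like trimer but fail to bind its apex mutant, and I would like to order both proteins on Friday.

Hold the order, because that gate would discard N332-directed cells. Roughly half of broad plasmas that depend on the N332 supersite may withstand gp120 adsorption.

First titrate her plasma on single and double supersite glycan knockouts beside their parental pseudoviruses, with apex mutants alongside. Doubles catch antibodies that can use an adjacent glycan. If supersite knockouts lower titers in at least four backgrounds, preferably spanning subtypes, choose a supersite-knockout trimer as your negative probe.

Reports of this resistance to depletion are inconsistent, so compare both assays on her plasma before thawing anything.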